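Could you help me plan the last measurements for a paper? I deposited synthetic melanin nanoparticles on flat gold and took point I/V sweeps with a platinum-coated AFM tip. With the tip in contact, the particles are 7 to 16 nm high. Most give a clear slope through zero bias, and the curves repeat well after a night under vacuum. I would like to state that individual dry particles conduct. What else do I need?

You need to find the height at which your instrument can tell a conductor from an insulator. Tunnelling reaches only a nanometre or two, but tip–substrate leakage can mimic conduction up to roughly 20 nm, which covers all your particles. Drying and repeatability do not exclude it. Results differ between labs for unknown reasons, and some setups pass almost nothing through 2–6 nm, so measure your own limit.

1. Deposit insulating vaterite and conducting gold particles on separate pieces of your substrate, covering your sample's heights and extending well past 20 nm. Vacuum-dry everything overnight. Measure in a dry atmosphere with the same tip type and settings.

2. Take about 100 sweeps on bare gold to establish the highest conductance you can measure.

3. Locate particles in non-contact mode, lifting the tip between points. For each sweep, record h = z(tip in contact) − z(substrate). Particle diameter can greatly overstate this gap.

4. Fit G = dI/dV near zero bias, and plot G against h for all three materials.

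5. Find the height above which vaterite has fallen to the noise while gold stays high. This is the deciding step, because only melanin points above that cutoff can be interpreted. If vaterite still conducts at large heights, look for water or contamination.

6. If your particles are too short, prepare thicker, continuous melanin. Check its topography, since poor contacts in a loose heap can hide conduction.

Should all your points lie below the cutoff, write that current was observed but could not be distinguished from tip–substrate leakage. That leaves both conduction and insulation possible. Current through thicker melanin would support your claim about single particles without proving it, and none of these measurements gives an absolute conductivity or identifies the carriers.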